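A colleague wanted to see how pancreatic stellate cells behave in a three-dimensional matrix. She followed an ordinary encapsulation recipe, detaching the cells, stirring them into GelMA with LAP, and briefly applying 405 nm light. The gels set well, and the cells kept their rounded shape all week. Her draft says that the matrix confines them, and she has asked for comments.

The confinement claim is premature, since dead cells also fail to spread. Supposedly gentle exposure to LAP plus light can kill this cell type, so she should stain for viability first.

She should then repeat the encapsulation with and without a two-hour incubation in 5 mM N-acetylcysteine, removed by three PBS washes just before detachment. Preloading partly shields the cells from the suspected radical damage while still letting the gel form. If survival improves and networks appear within a week in the same formulation, curing injury is the better explanation.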